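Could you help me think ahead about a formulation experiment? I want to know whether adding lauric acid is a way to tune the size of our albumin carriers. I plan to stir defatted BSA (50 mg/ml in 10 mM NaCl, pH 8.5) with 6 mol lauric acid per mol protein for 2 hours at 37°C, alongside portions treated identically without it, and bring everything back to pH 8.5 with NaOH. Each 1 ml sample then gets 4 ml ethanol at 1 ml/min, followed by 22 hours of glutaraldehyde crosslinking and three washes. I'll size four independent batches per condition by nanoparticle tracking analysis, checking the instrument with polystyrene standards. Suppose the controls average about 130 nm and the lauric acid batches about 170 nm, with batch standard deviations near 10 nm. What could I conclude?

Ethanol desolvation was developed for soluble, largely native albumin at controlled pH and low salt, where charge repulsion limits particle growth. The question is whether the loaded protein still meets those conditions.

Warm stirring could create aggregates that seed larger particles. To explain 40 nm, however, the damage would have to be substantial and confined to the lauric acid portions, since the controls are stirred identically. Albumin tolerates 37°C well, and six laurates per protein is within its binding capacity and generally stabilises it. Handling damage is therefore unlikely.

Salt deserves more attention. The protein is about 0.75 mM, so neutralising the acid adds roughly 4.5 mM sodium laurate to 10 mM NaCl. This could alter charge screening enough to contribute appreciably. It is an inherent part of this treatment, though, so it affects the explanation without undermining the practical result.

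The 40 nm difference, against a standard error of about 7 nm, would support concluding that adding lauric acid by this procedure increases mean diameter by about 30%. It is thus a usable way to shift size, and a dose series would show how finely. Attributing the increase specifically to bound fatty acid would require a control given equivalent HCl and NaOH.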